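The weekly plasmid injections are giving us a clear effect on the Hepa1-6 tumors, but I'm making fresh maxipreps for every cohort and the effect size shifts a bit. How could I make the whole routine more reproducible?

I'd stop prepping per cohort and make one lot of each plasmid for the whole study. Preps differ in supercoiled content and in carryover of endotoxin and bacterial genomic DNA, which can shift both expression and inflammation. Add up your doses, allow 30% extra, and use endotoxin-free gigapreps, which yield up to about 10 mg each. Pooled maxis are fine for a few milligrams, while a commercial lot makes sense for tens. Make the control vector the same way.

Start from a fresh colony, harvest at 12 to 16 hours, lyse gently and don't overload the column. Sequence each pool, and aim for over 80 to 90% supercoiled DNA and endotoxin below 0.1 EU/µg. Ideally, also check by qPCR that E. coli DNA is under about 1%. If you inject into or around the tumor and empty vector slows growth relative to saline, try three Triton X-114 extractions on both plasmids and retest in mice, since kit DNA can carry immunostimulants the endotoxin assay misses. Freeze single-use aliquots at 1 to 2 mg/ml, and run the new lot alongside any remaining old prep once so you can link the datasets.

Some of the drift probably comes from the tumors, since Hepa1-6 is immunogenic in C57BL/6 mice and sometimes regresses by itself. Bank mycoplasma-tested cells and implant at the same passage after each thaw, keeping cell number, site, and mouse age, sex and supplier fixed. Enroll only growing tumors, at around 60 to 100 mm³, and randomize by size with treatments mixed across cages. Keep injection volume and speed constant, and have one blinded person measure two or three times a week.

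Include vector controls in every cohort and analyze log tumor volumes with cohort as a blocking factor. With eight to ten mice per group, modest shifts are expected from sampling alone, so a consistently clear effect is reassuring. If larger swings persist on one DNA lot, overlay the control growth curves. Shifting controls point to the cells or mice, while steady controls make delivery the first thing to check.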